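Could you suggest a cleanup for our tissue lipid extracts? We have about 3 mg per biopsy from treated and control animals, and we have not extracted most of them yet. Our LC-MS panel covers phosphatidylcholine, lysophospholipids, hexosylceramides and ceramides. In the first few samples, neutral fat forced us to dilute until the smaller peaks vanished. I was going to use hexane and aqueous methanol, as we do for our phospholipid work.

The free ceramides on your panel are what should decide the recipe. Your other targets favor methanol anywhere from 0% to 5% water, whereas ceramides of all chain lengths are very sensitive to it. The customary 5% leaves under half the signal obtainable without water. Using 2% preserves about three quarters and still clears most neutral fat.

Add a standard for each class, including deuterated ceramide, before extracting. Give each dried extract 2 mL of hexane plus 1 mL of methanol with precisely 2% water. Mix in three 30-second bursts, spin for five minutes, and dry the methanol layer under nitrogen at 30°C. Redissolve it at a higher concentration than before, which can more than offset the loss. Avoid a second hexane wash, as it should take more ceramide.

These proportions have not been established for every tissue. Before committing the biopsies, test pooled extract in triplicate with 0%, 2% and 5% water, measure both layers, and use only as much water as adequate fat removal requires.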